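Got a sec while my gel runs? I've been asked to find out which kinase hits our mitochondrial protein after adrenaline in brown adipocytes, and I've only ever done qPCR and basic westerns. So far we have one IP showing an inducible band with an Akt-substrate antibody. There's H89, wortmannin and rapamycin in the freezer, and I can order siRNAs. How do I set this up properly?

Start with an inhibitor panel, then confirm by siRNA. My bet is PKA, because adrenaline strongly activates it in brown adipocytes and Akt-substrate antibodies also recognise S6K sites and some PKA sites, even ones lacking the Akt motif's minus five arginine.

- Serum-starve differentiated cells for 2 to 4 hours, then try 1 µM adrenaline for 0, 5, 15 and 30 minutes. Lyse cold with phosphatase inhibitors, IP your protein, and blot for motif and total protein. Include an IgG control.
- At the peak time, compare 30-minute pretreatments with DMSO, 10 to 20 µM H89, 100 nM fresh wortmannin and 20 to 100 nM rapamycin.
- Check that the drugs worked by blotting inputs for phospho-HSL Ser660, phospho-Akt Ser473 and phospho-S6K Thr389, respectively.
- Include 10 µM forskolin and 100 nM insulin separately to favour PKA and Akt.

Loss with H89 alone suggests PKA, loss with wortmannin but not rapamycin suggests Akt, and loss with rapamycin suggests S6K. H89 also inhibits S6K and Akt, and PKA can activate mTORC1 in these cells, so read the three together.

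Knock down your candidate with two independent siRNAs after differentiation, covering both catalytic alpha and beta for PKA, and verify by western after 72 hours. If transfection is poor, try reverse transfection or electroporation. Showing direct phosphorylation then takes a purified kinase assay, ideally with an alanine mutant as the control. The band may come from several sites even if only one fits the full Akt motif, so if a single mutant keeps it, combine substitutions at sites with basic residues just upstream.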